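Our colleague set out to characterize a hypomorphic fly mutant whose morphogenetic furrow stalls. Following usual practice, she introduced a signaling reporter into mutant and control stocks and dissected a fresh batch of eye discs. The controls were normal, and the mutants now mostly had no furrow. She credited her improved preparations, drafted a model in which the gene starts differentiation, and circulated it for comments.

The diagnosis changed when a chromosome was added, and that needs resolving before any model is proposed. A reporter can enhance a partial loss of function enough to prevent a furrow that would otherwise start and stall. Her controls show only that healthy tissue tolerates it.

She should rear controls and mutants, each with and without the reporter, at one temperature and from shared parents where possible. All four need the same improved preparation. Using morphology and Elav, she should record how often a furrow forms, how large the eye field is, and what share of it differentiates.

If the mutation has a greater effect in reporter carriers, that chromosome is a modifier, though the reason will remain open. The description must then come from noncarriers, where posterior medial photoreceptors would contradict her claim of failed initiation. Phospho-Mad staining in noncarriers would supply the Dpp measurement.

She can return to the reporter if it makes no difference in mutants mild enough to get worse. Until then, the draft's central claim is unsupported.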